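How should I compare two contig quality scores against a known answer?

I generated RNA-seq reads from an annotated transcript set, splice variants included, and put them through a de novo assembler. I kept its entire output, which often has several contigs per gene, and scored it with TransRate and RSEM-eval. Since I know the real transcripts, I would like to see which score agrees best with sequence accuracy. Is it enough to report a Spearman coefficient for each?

Having several contigs per gene is what matters here, because some are probably contained in others. Both scorers divide multimapping reads among contigs by probability, and the longer contig can take them all. The shorter one then gets a bottom score however accurate it is. Your coefficients would blend the treatment of redundancy with the grading of everything else, and the first can be strong enough to flip the winner. Run the comparison both with and without those contigs.

1. Find reciprocal best alignments between contigs and real transcripts. List the number left unmatched without calling them errors.

2. Give each match an accuracy of F = 2PR/(P + R). Precision P is correct bases/contig length, and recall R is correct bases/transcript length.

3. Draw score against F for each tool. Watch for a strip of bottom scores that continues to high F.

4. Mark contigs at TransRate's minimum. For RSEM-eval, start with impact scores at or below zero and see whether assigned read counts support that boundary. Clip values only for display.

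5. Verify that marked contigs with high F have hardly any assigned reads and lie within other contigs. A bottom score can also mean a true misassembly.

6. Compute both Spearman coefficients on all matches, using average ranks for ties.

7. Drop every contig marked by either tool and compute both again on that shared subset.

8. Tabulate the two analyses together, giving each its row count, coefficients, and their difference with a paired bootstrap interval. Add your marking rules and the number marked per tool.

The first analysis shows the scores as a user receives them. The second shows grading among contigs with read support, and should never stand alone because the scores themselves selected it. Claim a better tool only when both agree, and otherwise say the order hinges on bottom-scored contigs.

Evidence on how often the order flips is thin. Your plots will help, since a sparse strip should change little.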